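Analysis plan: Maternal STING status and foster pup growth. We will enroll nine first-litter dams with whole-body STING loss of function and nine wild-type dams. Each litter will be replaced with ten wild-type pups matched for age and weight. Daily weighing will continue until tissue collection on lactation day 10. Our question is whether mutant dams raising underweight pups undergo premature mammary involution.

We will collect both thoracic #3 and inguinal #4 from every dam and analyze them separately. In fostering mutants, #3 is involuted by day 10 while #4 has normal involution markers, so conventional sampling of #4 would yield a false negative for the animal.

During nursing, we will record deaths and which teats are suckled, replacing lost pups to maintain ten. At dissection, we will inspect the other three pairs.

Glands will be fixed overnight in chilled 4% paraformaldehyde, sectioned and stained with H&E. After 5 minutes of pressure-cooker retrieval in 10 mM sodium citrate, pH 6.0, further sections will be immunostained for pSTAT3, cleaved caspase-3 and pSTAT5. An involution call will require alveolar loss with increases in the first two markers and a decrease in the third. β-casein will not serve as evidence of milk delivery, since mutant #4 glands stain strongly despite poor pup growth.

The dam will be the replicate, and genotypes will be compared within each position. For each measure, we will also calculate D = value in #3 − value in #4 for every dam. A regional claim will require D to differ between genotypes. Significance at one position but not the other will not suffice.

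If only #3 regresses, we will examine additional dams on days 1–2, plus virgin and late-pregnant #3 glands to help separate regression from failed development. If regression precedes the weight deficit, that will strengthen our leading interpretation that it contributes to poor growth. If it follows, we will give more weight to its being a consequence. Teat disuse before regression would favor milk stasis, whereas regression during continued suckling would favor an intrinsic difference. Disuse alone cannot decide this, as pups abandon dry teats.

If neither position shows involution and the other pairs look normal, we will redirect the investigation to other causes.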